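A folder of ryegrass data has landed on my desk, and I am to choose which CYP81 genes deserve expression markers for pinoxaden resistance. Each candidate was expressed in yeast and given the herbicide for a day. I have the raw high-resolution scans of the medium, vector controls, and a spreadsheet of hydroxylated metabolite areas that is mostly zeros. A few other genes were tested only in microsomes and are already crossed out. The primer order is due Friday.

My shortlist depends on what those zeros mean. The spreadsheet tracks an alcohol made at an aryl methyl group, and a day is long enough for it to pass through the aldehyde to the acid. Reductases will not reliably protect it, because the final step keeps draining both intermediates. I could be discarding the very genes we want.

I will rebuild the sheet from the hydrolyzed parent, [M+H]+ 317.186, with columns for alcohol at 333.181, aldehyde at 331.165 and, most importantly, acid at 347.160. Even a small acid peak counts if it rises above the vector control and its fragments fit. It supports the initial hydroxylation, though it does not tell me what accumulates in ryegrass. Support for this pattern is narrow, so I will request samples from the first few hours to look for the alcohol.

The crossed-out genes go back on the list pending live-cell feeding, which can reveal activity that microsomes miss. Culture negatives need the opposite retest, even if they oxidize chlorotoluron. On Friday I will order primers for confirmed producers and mark the rest as unresolved.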